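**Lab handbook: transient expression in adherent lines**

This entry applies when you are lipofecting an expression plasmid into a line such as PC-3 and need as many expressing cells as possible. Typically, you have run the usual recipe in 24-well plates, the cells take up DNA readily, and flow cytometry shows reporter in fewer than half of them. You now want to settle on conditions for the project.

Titrate the plasmid far downward while keeping the lipid volume fixed. In cells with strong innate DNA sensing, a tenth of the usual DNA can give substantially more positives, probably because excess DNA triggers defenses that suppress expression.

1. **Compare 1, 0.5, 0.25, 0.1 and 0.05 µg per well in triplicate.** A narrow range would miss the likely PC-3 optimum near 0.1 µg.
2. **Give every well of 50,000 cells 2.75 µL Lipofectamine LTX.** The higher lipid-to-DNA ratio may itself contribute to the gain.
3. **Leave out carrier.** Empty vector is also foreign DNA and may cancel the benefit, although this is untested.
4. **Record percent positive, brightness and viable count at 24 and 48 hours.** Their optima can differ. Adopt the lowest dose on the plateau.
5. **Measure IFNL1 transcripts across doses and in lipid-only wells.** Induction shows that the line reacts to DNA, which sensor expression alone cannot establish.

The evidence covers one line, reagent and reporter, so confirm the gain with your construct. There is little reason to expect it in HEK-293T.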